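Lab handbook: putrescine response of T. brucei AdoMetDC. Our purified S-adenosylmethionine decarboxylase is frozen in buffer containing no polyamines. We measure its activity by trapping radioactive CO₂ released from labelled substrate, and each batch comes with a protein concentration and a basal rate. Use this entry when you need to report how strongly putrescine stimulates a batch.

1. Dilute the enzyme to 20–40 µM in assay buffer without substrate. You need this much because it is weakly active without prozyme.
2. Split it, adding putrescine to 4 mM in one tube and an equal volume of buffer to the other, so the protein concentrations match.
3. **Cap both tubes and hold them at 37°C for two hours.** Activation appears to be slow even at millimolar putrescine, so freshly mixed enzyme risks giving too little stimulation. Basal activity reportedly survives this treatment unchanged, and warming both tubes keeps them comparable.
4. Start with a little prewarmed labelled substrate, keeping the putrescine concentration constant to preserve activation. Seal at once with the trap fitted so that no CO₂ escapes.
5. Quench with acid within the linear range, so that counts reflect rates. Subtract blanks and divide the stimulated rate by the basal rate.
6. For a new batch, assay both tubes after 0, 30, 60, 120 and 180 minutes of warming, because two hours is not an established minimum. Look for a plateau with putrescine and a steady control, since a decaying control inflates the ratio.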